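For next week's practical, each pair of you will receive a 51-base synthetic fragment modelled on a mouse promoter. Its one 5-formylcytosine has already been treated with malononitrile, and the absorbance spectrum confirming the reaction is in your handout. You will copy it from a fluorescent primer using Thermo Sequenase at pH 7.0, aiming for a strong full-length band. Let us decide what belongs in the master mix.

The detail to notice is pH 7.0. There, this polymerase puts G opposite the adduct nearly as readily as A, despite the adduct's reputation for reading as T. Strands that receive A tend to stall, so topping up dATP makes matters worse. Instead, pipette four times as much dGTP as dATP, for final concentrations of 150 and 37.5 µM, and keep dCTP and dTTP at 75 µM apiece. This has not been widely tested, and some pausing may linger, so compare your stalled and full-length bands with those from an equal-dNTP tube.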